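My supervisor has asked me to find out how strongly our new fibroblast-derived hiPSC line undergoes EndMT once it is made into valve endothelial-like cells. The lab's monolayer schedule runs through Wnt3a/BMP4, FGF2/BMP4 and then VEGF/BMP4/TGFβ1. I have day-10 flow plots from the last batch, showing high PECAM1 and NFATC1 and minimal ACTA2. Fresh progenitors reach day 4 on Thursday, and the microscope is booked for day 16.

Those plots stop six days short of my readout. BMP4 and TGFβ1 can themselves push cells toward EndMT, so a batch this clean could still give me mesenchymal controls, and I would underestimate the response.

On Thursday I will therefore use VEGF as the only specification factor. I will plate 100,000 cells/cm² on Matrigel in E6 with 100 ng/mL VEGF-165, withdraw the 10 µM Y27632 after one day, and feed every two days. After sampling on day 10, I will leave half the wells on that same VEGF dose. The rest will switch to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

I cannot assume this works for our line, given sparse evidence and conflicting experience elsewhere, so I will stain controls on days 12, 14 and 16. I want persistent cobblestones, PECAM1 and nuclear NFATC1, with little increase over day 10 in COL1A1, POSTN, CDH2 or TWIST1. Only if that holds will I report the ACTA2 difference as the induction response.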